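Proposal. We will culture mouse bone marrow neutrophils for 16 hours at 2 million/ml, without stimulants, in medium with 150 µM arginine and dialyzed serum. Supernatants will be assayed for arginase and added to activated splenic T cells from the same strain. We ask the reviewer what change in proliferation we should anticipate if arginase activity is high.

Review. The prediction rests on an enzyme's presence in a young supernatant. Depletion takes time, and until it bites, quicker secreted products can push the response the other way.

Here arginine may still be plentiful at 16 hours. If mouse cells also release an early stimulant, division could rise, and you might wrongly dismiss their capacity to suppress.

With human neutrophils, conditioning time sets the direction. A small stimulant appears in minutes, 24-hour supernatants enhance proliferation despite high arginase, and suppression takes about 48 to 72 hours. For mice this is only a suspicion, so test it. Collect at 30 minutes and 24, 48 and 72 hours, with and without 1 mM nor-NOHA throughout, and measure residual arginine. If the pattern holds, early harvests should stimulate, and late ones should suppress only without inhibitor.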